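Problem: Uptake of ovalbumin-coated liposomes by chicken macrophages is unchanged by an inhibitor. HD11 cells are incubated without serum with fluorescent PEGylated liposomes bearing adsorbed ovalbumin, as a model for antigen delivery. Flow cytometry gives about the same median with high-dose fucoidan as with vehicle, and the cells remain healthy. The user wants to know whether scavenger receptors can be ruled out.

A flat reading can arise when fucoidan blocks one route while stimulating uptake overall. Stimulation occurs with bare polymersomes in serum-free RAW 264.7 cells, but is unconfirmed for this system, so measure it. Run bare and coated liposomes, each with vehicle and saturating fucoidan, on washed, serum-free cells. Subtract cell-only backgrounds, divide each fucoidan median by its vehicle median, and compare the ratios across replicates. A bare ratio above one alongside a coated ratio near one may indicate hidden blockade. Use knockdown before excluding a receptor.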